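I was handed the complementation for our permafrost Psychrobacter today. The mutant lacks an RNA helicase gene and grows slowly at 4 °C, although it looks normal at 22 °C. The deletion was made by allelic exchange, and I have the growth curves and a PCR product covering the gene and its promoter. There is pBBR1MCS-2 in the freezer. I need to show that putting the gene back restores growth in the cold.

Allelic exchange tells me DNA gets in, but it required no plasmid replication. That matters because pBBR1MCS-2 cannot establish itself in some Psychrobacter strains, however good the mating. I will request pPS-BR for its native Psychrobacter replicon, or add a native replication module to our vector. Other groups' outcomes conflict, and the plain vector does complement at least one strain, so I will try both empty in my mutant and compare transconjugants per recipient. The helicase goes in once I have recovered intact plasmid and checked retention without antibiotic across a full cold growth curve.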